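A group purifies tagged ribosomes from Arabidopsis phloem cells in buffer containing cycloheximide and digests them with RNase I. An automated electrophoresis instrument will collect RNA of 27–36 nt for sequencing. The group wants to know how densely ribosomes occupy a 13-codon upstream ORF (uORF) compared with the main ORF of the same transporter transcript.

Set the instrument to collect about 20–38 nt. Even with cycloheximide, ribosomes with vacant A-sites leave 21–25 nt footprints, which the planned window excludes. Each observed density therefore equals total density times that region's long-footprint fraction, f. Dividing gives:

corrected uORF/main ratio = observed ratio × f(main)/f(uORF).

Short footprints, though usually a minority, can concentrate near starts, and possibly at stops and in leaders. That would lower f(uORF), so the narrow window probably understates the ratio, perhaps only slightly. Evidence is thin and laboratories disagree, so measure both fractions yourself.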